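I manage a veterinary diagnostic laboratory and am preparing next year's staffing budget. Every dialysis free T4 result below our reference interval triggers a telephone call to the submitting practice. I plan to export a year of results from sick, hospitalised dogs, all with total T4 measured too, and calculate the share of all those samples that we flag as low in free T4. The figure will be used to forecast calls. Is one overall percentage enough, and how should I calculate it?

Yes, one overall percentage is what you need.

Pooling misleads when someone uses it to judge free T4 in a sick dog with low total T4. Such dogs can read low without hypothyroidism, and including dogs with normal total T4 makes that seem rarer than it is. You, however, are forecasting calls across all these submissions. Each flag generates a call whatever the dog's true thyroid status, so the whole population is the correct denominator.

1. Export twelve consecutive months of dialysis free T4 results from sick, hospitalised dogs. Check your own records instead of borrowing a rate, because the frequency of low results differs between laboratories.

2. Remove controls, cancelled requests and duplicate entries. Keep repeat submissions from the same dog, since each can prompt a call.

3. Count the remaining reported samples and call that number N.

4. Count those flagged low and call that number L. If next year's reference limit will be different, apply the new limit when counting.

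5. Calculate the flag rate as L/N, and multiply by 100 for a percentage. You do not need to split the samples by total T4 or obtain results after recovery.

6. Repeat the count by month to see how far the workload rises in busy periods. Confirm that you expect the same assay and a similar mix of submitting hospitals next year.

7. Multiply L/N by the number of these samples you expect next year. This gives the expected number of calls.

8. Multiply that number by the average minutes per call, including repeat attempts and note writing, and divide by 60 to obtain staff hours.

Label the rate as the share of samples from sick, hospitalised dogs flagged low in free T4, and put the hours calculated from that pooled rate into your budget.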